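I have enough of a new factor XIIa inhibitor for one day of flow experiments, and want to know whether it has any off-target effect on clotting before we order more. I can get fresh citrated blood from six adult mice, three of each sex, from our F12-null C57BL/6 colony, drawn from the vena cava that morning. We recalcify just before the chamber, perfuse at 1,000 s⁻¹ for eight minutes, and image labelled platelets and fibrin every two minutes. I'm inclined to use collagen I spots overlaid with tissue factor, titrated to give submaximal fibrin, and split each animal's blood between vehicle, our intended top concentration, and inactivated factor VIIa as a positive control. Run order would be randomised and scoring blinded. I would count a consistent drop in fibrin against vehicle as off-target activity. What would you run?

Using F12-null blood suits your question, because the intended target is absent and any reproducible effect must arise elsewhere. Tissue factor supplies the trigger that this blood needs, and titrating to submaximal fibrin reduces the risk of swamping modest inhibition. Inactivated factor VIIa will show whether a drop is detectable. Contact activation during collection is of little concern without factor XII, and randomising the runs spreads the effect of blood ageing across treatments.

A negative result would have limits. Inhibition of kallikrein would probably be invisible, and inhibition of factor XIa could be missed unless thrombin feedback contributes appreciably at your tissue factor level. That narrows the conclusion to clotting under these conditions, but it remains a useful screen before ordering. Lower inhibitor concentrations would add little if the top one is clean.

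The more immediate risk is running out of blood. A vena cava draw typically gives around 0.6 to 1 mL, and each animal must support 24 minutes of perfusion. You haven't given the chamber dimensions, and at fixed shear, consumption rises with width and with the square of height. A channel 3 mm wide and 50 µm high needs about 75 µL per minute, or 1.8 mL across three runs, before tubing losses. One 0.5 mm wide at the same height needs only about 0.3 mL in total. Your chamber may already be small enough, but if it isn't, shortening the runs could lose the late fibrin signal, while pooling would sacrifice your six independent comparisons.

I would run your three arms as designed, after confirming from the channel dimensions and dead volume that they need no more than about 0.5 mL per mouse. If they need more, move to a narrower channel and set the tissue factor level in that channel before using any inhibitor.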